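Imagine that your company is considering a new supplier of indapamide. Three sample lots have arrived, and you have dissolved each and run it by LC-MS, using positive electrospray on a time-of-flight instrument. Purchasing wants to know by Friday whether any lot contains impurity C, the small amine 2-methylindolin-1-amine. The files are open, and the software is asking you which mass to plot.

Type in 147.0917. This amine is so readily oxidised that it can arrive mostly two hydrogens short, as [M+H−2H]⁺. Plot the usual protonated molecule, 149.1073, as well, but expect it to be faint. Rely on that alone and you might pass a contaminated lot.

Now, before you name the peak, match its retention time to a standard, because the aminoindole degradant, once protonated, has precisely the same formula as your 147 ion. Experience here is limited, so let a freshly prepared standard confirm which ion works best on your machine.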